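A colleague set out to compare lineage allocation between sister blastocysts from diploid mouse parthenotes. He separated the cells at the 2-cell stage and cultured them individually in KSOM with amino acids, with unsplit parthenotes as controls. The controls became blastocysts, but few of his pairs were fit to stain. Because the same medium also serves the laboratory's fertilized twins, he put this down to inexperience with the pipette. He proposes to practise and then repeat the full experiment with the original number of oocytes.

Paired lineage counts arise only when an oocyte activates, cleaves, survives separation and produces two blastocysts that both get through imaging. The culture step is the likely weak point here. KSOM(aa) can support intact parthenotes and split fertilized embryos while largely failing split parthenotes. His controls therefore neither clear the medium nor predict his yield, and he should change medium before blaming his handling.

First, he should obtain SAGE 1-Step and at least one other commercial single-step human IVF medium, such as CSC or GM501. From shared activation batches, he should assign roughly 25 split parthenotes to each, accompanied by intact parthenotes and, if possible, split fertilized embryos.

Separation should take place within five hours of first cleavage. Each blastomere goes into 75 µL in a round-bottomed 96-well plate and stays there for 72 hours at 37°C in 6% CO₂ in air, with no oil and no medium change.

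Next, he should tabulate pairs with two, one or no blastocysts by medium. The fraction with two is q. For N analyzable pairs he needs N/(a × s × q × r) oocytes, with a the fraction becoming diploid 2-cell embryos, s the pair survival at splitting and r the pair recovery through imaging. A lower confidence bound for q protects against a lucky pilot.

Finally, he should count NANOG, SOX17 and CDX2 cells for epiblast, primitive endoderm and trophectoderm, and divide the higher sister's count by the lower. Ratios around two for epiblast and near one for trophectoderm are expected even in good culture. Small counts inflate ratios, so he should compare them with random binomial partitioning and list zeros separately.

This failure is documented in only one laboratory, with homemade medium, one strain and atmospheric oxygen. Running his current medium beside the new ones will test the explanation directly.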